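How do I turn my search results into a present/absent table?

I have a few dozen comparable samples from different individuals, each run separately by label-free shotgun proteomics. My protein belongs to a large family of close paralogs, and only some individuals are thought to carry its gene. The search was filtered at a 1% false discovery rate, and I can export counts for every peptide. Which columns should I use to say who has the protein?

Best answer: Export the peptide counts, and resist filtering on "at least two unique peptides." Individuals without the gene can pass that filter. Carryover and misassigned spectra from paralogs are possible explanations, though neither is proven. Your false discovery filter does not prevent this, and inspecting the previous injection cannot reveal misassignment. Some labs see no background, but where it occurs, requiring zero peptides may never give you an absence. Include a known negative if you can.

1. Discard every peptide matching more than one family member. Place your target's remaining peptides on the mature protein or defining domain.
2. Pool all samples and count the residues those peptides cover. Call that R.
3. Recalculate each sample's coverage as 100 × its exclusively covered residues / R. Software coverage usually counts shared sequence.
4. Select non-overlapping exclusive peptides from end to end and compare each across samples. Real protein gives substantial counts throughout, while background is sporadic and much weaker.
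5. Plot one point per sample, coverage against mean count, and set thresholds between the clusters. Background can reach roughly half the region, but use your own gap.
6. Call strong, nearly complete samples present. Call weak, patchy ones absent, even with several unique hits. Leave the rest open, since strong but partial signal might reflect a truncation, fusion or divergent allele.
7. Do the same for an abundant paralog everyone should have. If both proteins fall together, investigate loading and run quality.
8. Check some calls against genomic sequence, full-length transcripts or a specific antibody. The approach is thinly validated, and cannot distinguish a missing gene from very low expression.

You need clear positives and well-spread peptides. If you get a continuum, report abundance. Also, don't reuse this on mixed tandem mass tag batches, where negatives can look almost fully covered. Those need intensity comparisons against same-batch negatives, plus independent confirmation.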